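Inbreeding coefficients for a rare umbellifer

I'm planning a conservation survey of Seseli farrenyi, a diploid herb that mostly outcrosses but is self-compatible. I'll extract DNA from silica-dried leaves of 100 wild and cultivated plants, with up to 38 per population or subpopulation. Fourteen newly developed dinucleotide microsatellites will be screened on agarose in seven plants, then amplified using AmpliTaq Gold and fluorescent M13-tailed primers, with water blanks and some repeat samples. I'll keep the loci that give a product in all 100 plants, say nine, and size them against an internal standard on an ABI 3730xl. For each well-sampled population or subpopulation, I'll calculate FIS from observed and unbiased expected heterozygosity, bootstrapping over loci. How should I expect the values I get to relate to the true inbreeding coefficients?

Getting a product from all 100 plants does not show that both alleles amplified. A plant carrying one null allele gives a normal product and is scored as homozygous. Only plants with two null copies fail, so your filter removes common nulls but lets rarer ones through.

Under random mating, a null at a frequency of 0.05 gives only 0.25 expected failures in 100 plants, so the locus passes nearly 80% of the time. At 0.10, it still passes over a third of the time. Selfing improves detection somewhat. Yet those frequencies raise apparent FIS at that locus by roughly 0.10 and 0.18, which is comparable to the true value you might expect in a mainly outcrossing herb. One such locus among nine would add only about 0.01 to 0.02 overall, but several could add 0.05 or more.

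Primers designed for this species reduce the risk without removing it. Repeats will reproduce a null faithfully, blanks cannot reveal it, and bootstrapping does not correct the bias.

You should therefore expect your values to tend to overestimate true inbreeding, by an amount this design leaves unknown. Examine the loci separately, since inbreeding lowers heterozygosity across all of them, whereas nulls affect particular ones. Estimate null frequencies and inbreeding jointly, for example with INEST, and check selfing using identity disequilibrium, which is much less sensitive to nulls. Until then, a modestly positive FIS is not firm evidence of inbreeding.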